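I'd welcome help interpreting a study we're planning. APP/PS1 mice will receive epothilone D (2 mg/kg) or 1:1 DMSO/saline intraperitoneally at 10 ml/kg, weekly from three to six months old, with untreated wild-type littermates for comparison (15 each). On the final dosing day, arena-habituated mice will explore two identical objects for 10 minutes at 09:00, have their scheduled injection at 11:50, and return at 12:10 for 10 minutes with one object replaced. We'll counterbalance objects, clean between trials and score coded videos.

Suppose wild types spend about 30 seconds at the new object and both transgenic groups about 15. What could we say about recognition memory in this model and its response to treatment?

Look at what happens between learning and testing. Half of a 10 ml/kg injection is 5 ml/kg of DMSO, about 5.5 g/kg. That is a large, strongly hyperosmolar, irritant dose, likely to cause abdominal discomfort and depress activity 20 minutes later. Both transgenic groups receive it, while wild types aren't even injected. It could readily halve exploration: 30 seconds novel versus 15 familiar shows the same preference as 15 versus 7.5.

The same effect could hide a drug benefit, because mice that barely explore cannot show what they remember. A discrimination index helps, but becomes noisy at low exploration and won't correct impaired attention or retrieval.

These numbers would therefore establish neither a memory deficit in APP/PS1 mice nor a failure of epothilone D. My leading explanation for the shared drop is the vehicle injection, although a real deficit could lie beneath it. Score familiar-object time, total exploration and distance moved, and compare with the 09:00 session. Normal morning activity followed by a drop only in injected mice would support that reading. Better still, move the final injection after testing, so the previous dose is a week old, reduce the DMSO, and give wild types the same vehicle.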